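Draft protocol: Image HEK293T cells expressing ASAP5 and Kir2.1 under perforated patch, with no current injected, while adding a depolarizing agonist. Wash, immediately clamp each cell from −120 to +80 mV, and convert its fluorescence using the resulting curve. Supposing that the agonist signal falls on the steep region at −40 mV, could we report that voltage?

Comments: Washout of signalling proteins is little threat, since the perforated patch retains them. More interesting is that a helper protein shares the reporter's membrane. Such a neighbour can change the reporter's response, which misleads whenever calibration and measurement involve different amounts of it. Kir2.1 does shrink ASAP-type responses and shift their midpoints positive, probably by contact, so a curve borrowed from channel-free cells would give wrong voltages.

Here, however, each cell supplies its own curve within minutes. Whatever its Kir2.1 does to the sensor is already included, and you can report about −40 mV.

1. Record the agonist response as drafted.
2. Wash, clamp and fit that cell's curve.
3. Read its voltage from the fit.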